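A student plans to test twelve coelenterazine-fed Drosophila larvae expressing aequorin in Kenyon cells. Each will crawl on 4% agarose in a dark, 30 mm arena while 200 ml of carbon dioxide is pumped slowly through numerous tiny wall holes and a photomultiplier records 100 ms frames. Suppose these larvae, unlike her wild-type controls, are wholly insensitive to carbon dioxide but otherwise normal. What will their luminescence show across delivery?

Delivering a stimulus as a gas assumes that the preparation responds to its composition and hardly notices its movement. That is easy to accept for cells under liquid, but a crawling larva has exposed mechanoreceptors, and losing carbon dioxide sensitivity would leave those intact. A sharp puff could conceivably excite Kenyon cells. Here, though, the gas enters slowly through many holes, which divides the flow, and the larva lies in the slow-moving layer next to moist agarose. To give a convincing peak, that draught would have to recruit many Kenyon cells beyond the activity that accompanies ordinary crawling. These cells respond sparsely, so I think that is unlikely. An equal delivery of air would check it.

Aequorin measurements are also usually made in buffered, oxygenated material, whereas carbon dioxide can acidify tissue and displace oxygen. However, charged aequorin already holds the oxygen needed for its flash and is fairly tolerant of modest pH changes, so the reporter should not produce a burst by itself. Prolonged oxygen deprivation could eventually disturb calcium, but that concerns a long stay in the gas more than the delivery period.

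She should see luminescence continue at about its previous baseline, with no reproducible rise tied to delivery. Individual 100 ms frames will be noisy, and occasional spontaneous peaks may occur before, during or after pumping, but the average of the twelve larvae should be essentially flat, lacking any carbon dioxide response seen in her wild-type controls.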